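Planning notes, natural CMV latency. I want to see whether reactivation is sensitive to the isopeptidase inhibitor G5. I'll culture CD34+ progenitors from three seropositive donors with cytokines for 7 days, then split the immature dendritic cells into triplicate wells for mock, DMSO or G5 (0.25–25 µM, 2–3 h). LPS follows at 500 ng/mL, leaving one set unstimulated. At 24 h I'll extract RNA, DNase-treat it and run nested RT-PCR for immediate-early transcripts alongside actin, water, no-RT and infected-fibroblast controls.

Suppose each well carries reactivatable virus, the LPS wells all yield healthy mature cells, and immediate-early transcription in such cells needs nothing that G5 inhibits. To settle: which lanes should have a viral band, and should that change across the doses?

I need a route by which G5 could remove a band without acting on immediate-early transcription itself. The obvious one is maturation: isopeptidase inhibition can disturb ubiquitin-dependent LPS signalling and cause apoptosis, particularly at the upper doses. But to erase a nested PCR band, it would have to disable most of the few cells reactivating virus. I've supposed that every LPS well yields healthy mature cells, so that route is closed.

Then I consider the solvent. DMSO can affect differentiation and viral expression, but if my stock is around 10 mM, the top dose brings only 0.25%. That is unlikely to switch reactivation on or off, and my vehicle wells would reveal it.

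Could the cytokines or replating trigger expression before LPS? Handling can mature a few dendritic cells, and nested PCR could detect their transcripts. That might give an occasional unstimulated band, but it wouldn't remove bands from stimulated wells or create a dose trend.

So I expect an immediate-early band in every LPS-stimulated condition: mock, DMSO and all G5 doses from 0.25 to 25 µM, with no systematic change across doses. The infected fibroblasts should also be positive. Unstimulated cells should be negative or only sporadically positive, water and no-RT lanes should be blank, and actin should appear in all reverse-transcribed cell samples. Because naturally latent cells are rare and nested PCR is not quantitative, I wouldn't read an isolated dropout or a difference in brightness as G5 sensitivity.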